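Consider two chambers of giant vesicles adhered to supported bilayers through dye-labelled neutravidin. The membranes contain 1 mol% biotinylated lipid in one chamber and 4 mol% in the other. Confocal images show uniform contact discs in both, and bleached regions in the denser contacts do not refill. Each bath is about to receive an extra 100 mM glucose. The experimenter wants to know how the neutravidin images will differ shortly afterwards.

Both should develop dark holes. Bleaching tests thermal motion alone, whereas a water blister stretches bonds and forces them sideways, intact, even through a crowded layer.

Begin by checking that the osmotic jump ΔΠ exceeds about c√(k·kBT), for bond density c, stiffness k and thermal energy kBT. A 100 mM step normally does. Draw linker-free holes without prominent rims, and expand each disc by roughly their area. Scale the remaining brightness by initial area over remaining adhered area.

Fractional penetration from the edge scales as √(D/(RKΔΠ)), for gap solute diffusivity D, disc radius R and water permeability K. Hole size and spacing scale as √(αz/K), for Darcy mobility α and gap height z. Because crowding lowers D and α, the denser contacts get small peripheral holes and the sparser ones larger, more widespread holes.

These trends have qualitative support, and evidence for bond conservation is modest. Match holes to lipid domes and confirm that integrated, background-subtracted linker signal stays constant apart from photobleaching. Do this early, since budding and breakage may follow within minutes.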